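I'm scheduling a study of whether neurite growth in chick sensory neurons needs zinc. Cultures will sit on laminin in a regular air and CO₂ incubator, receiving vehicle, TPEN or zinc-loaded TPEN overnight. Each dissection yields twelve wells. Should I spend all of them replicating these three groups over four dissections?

Before fixing numbers, ask what the blocker subtracts, because repetition can't separate two effects that always travel together. In dendrites, T-type calcium channel blockers also shrink the voltage spike that opens other channels, probably inflating their target's apparent share.

I suspect that copper could be your hidden contributor. If neurites need it, you would obtain a precise overestimate of zinc's role. Under oxygen, TPEN captures strongly bound Cu(I) and holds it as Cu(II). Preloading with zinc prevents this too, so your rescue can't tell the metals apart.

Schedule a viability pilot first, starting TPEN below 1 µM. Then give three wells per dissection to each of vehicle, TPEN, the permeant Cu(I)-selective chelator PSP-2, and PSP-2 with equimolar Cu(I), each titrated for these neurons. If PSP-2 copies TPEN only when unloaded, count copper as implicated.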